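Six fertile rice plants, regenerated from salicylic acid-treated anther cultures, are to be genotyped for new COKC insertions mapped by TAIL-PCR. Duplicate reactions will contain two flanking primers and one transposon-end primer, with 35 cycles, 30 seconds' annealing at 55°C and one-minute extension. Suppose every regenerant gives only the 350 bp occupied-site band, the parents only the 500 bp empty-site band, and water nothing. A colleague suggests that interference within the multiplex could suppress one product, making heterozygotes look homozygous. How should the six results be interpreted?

Let's draw the two alleles. On an empty chromosome, the flanking primers give 500 bp. On an occupied one, the transposon pushes them too far apart, and the transposon-end primer pairs with one of them to give 350 bp. A heterozygote should give both.

Could competition hide the larger band? The products share a primer, and shorter ones often amplify somewhat better. But a heterozygote starts with equal template numbers, the sizes differ by only 150 bp, and a minute's extension is ample for either. The parents also show that the empty site amplifies with all three primers present. We would need a bias of roughly tens-fold to erase that band, in both duplicates of all six plants. Unequal brightness is plausible, but consistent disappearance is unlikely. A 1:1 mixture of parental and regenerant DNA would demonstrate this cheaply if our colleague wishes.

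Could the plants be haploid, and so have only one allele? Haploid rice is essentially sterile, so their fertility argues strongly for chromosome doubling.

We should therefore score all six as homozygous for their tested insertions. They are most likely doubled haploids in which the element inserted before doubling, and we expect their selfed progeny to inherit the insertion without segregation.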